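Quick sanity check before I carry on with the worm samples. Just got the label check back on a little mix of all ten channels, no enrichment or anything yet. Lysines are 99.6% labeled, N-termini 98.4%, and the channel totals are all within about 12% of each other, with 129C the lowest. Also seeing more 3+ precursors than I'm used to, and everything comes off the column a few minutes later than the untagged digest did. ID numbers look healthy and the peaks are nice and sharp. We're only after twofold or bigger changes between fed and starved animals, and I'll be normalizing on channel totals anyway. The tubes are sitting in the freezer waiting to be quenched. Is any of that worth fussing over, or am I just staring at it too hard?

You're staring too hard, because that is a good label check. Labeling of 99.6% on lysines and 98.4% on N-termini needs no repeat, and a 12% spread, including the low 129C, is easily handled by your normalization. More 3+ precursors and later elution are both normal with TMT, which tends to raise charge states and makes peptides more hydrophobic.

1. Thaw the tubes, add hydroxylamine to about 0.3%, and leave them for 15 minutes at room temperature.
2. Pool equal amounts, acidify, dry off the acetonitrile and desalt.
3. Carry on as planned, making sure the gradient runs far enough to catch the last peptides.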